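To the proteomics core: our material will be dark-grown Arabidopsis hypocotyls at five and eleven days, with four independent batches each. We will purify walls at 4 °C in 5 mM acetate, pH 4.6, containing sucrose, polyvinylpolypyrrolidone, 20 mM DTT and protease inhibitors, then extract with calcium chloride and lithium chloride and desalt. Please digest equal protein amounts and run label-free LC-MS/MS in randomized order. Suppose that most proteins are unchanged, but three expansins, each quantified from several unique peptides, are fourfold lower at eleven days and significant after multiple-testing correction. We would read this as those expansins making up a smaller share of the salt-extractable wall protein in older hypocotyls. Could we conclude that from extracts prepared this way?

An expansin has to stay on the wall during purification, come off in salt, survive desalting and yield measurable peptides, so the question is whether any of those steps could create an age difference.

At pH 4.6 and low ionic strength, these generally basic, polysaccharide-binding proteins should stay bound. The 20 mM DTT deserves a closer look, because expansins contain disulfides and could be lost if they unfolded. However, DTT reacts as a thiolate, and with a pKa near 9, only a few molecules in 100,000 are in that form in your buffer. At 4 °C, reduction of folded proteins should be very slow. Older tissue might bring more phenolics and proteases, but the polyvinylpolypyrrolidone, reductant, inhibitors and cold address those, and extensive damage would be hard to reconcile with most proteins being unchanged.

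Salt extraction is where age could matter most. Older walls may hold expansins more tightly, leaving more in the pellet even if the total is the same. That would undermine a claim about total wall expansin, but protein left in the pellet is outside the salt-extractable pool you are describing.

Desalting and digestion will lose some material, but both ages go through the same buffers and equal amounts are digested, so each protein's losses should largely cancel in the ratio. Extra cytoplasmic contamination, or one very abundant new protein, would dilute the other wall proteins along with these three. At the instrument, a modification could hide one peptide, but it is a poor explanation for a fourfold fall across several unique peptides in each of three proteins. Independent batches and randomized order cover preparation variability and drift.

So yes, that result would support your conclusion that these three expansins make up a smaller share of the salt-extractable wall protein at eleven days. Please prepare the extracts as planned.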